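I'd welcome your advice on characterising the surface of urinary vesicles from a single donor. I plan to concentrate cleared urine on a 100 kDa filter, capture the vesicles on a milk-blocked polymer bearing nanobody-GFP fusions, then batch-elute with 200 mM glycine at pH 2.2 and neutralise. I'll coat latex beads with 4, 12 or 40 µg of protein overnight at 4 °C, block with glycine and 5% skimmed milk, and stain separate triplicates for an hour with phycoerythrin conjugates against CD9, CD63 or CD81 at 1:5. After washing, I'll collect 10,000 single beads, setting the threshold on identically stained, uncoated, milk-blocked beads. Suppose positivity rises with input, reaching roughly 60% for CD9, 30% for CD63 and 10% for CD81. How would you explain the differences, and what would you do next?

Each bead carries many vesicles, so your percentages count beads with enough bound antibody to cross a threshold. Affinity and conjugate brightness contribute, and 60% versus 10% need not mean sixfold more antigen.

One possible contaminant is acid-released nanobody-GFP, which could coat beads and spill into the phycoerythrin channel. However, it would contribute equally to all three stains, so the low CD81 signal limits its size and it cannot explain the ranking. Milk can also supply bovine vesicles, but your identically stained, milk-blocked beads already include that background, and carryover from the polymer should be small beside a 5% milk block.

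The likeliest explanation is that your preparation carries all three markers, with accessible CD9 most plentiful and CD81 sparse, which is reasonable for urinary vesicles. That describes this donor's captured material, without giving the fraction of vesicles bearing each marker. Next, I would compare median fluorescence at saturating antibody concentrations, adding unstained and isotype-stained coated beads, chiefly to secure the weak CD81 result. Then confirm detergent sensitivity, compare with size-exclusion-purified vesicles from the same urine to assess capture and elution bias, and extend to more donors.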